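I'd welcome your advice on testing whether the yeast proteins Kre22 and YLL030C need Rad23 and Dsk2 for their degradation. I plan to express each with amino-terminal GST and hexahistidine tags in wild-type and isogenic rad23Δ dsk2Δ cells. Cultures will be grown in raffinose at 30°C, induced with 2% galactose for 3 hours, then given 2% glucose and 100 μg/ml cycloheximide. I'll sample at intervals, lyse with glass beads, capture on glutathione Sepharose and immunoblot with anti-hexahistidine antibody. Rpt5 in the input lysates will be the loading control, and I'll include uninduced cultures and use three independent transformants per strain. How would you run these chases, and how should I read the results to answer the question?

Let's put the clocks side by side. Cycloheximide at 100 μg/ml stops translation within a few minutes, and glucose shuts off the promoter about as quickly. An unstable protein might have a half-life of roughly 10 to 60 minutes, so the shutoff is fast enough. Growth largely stops too, so dilution contributes little. Beyond two or three hours, ubiquitin depletion and general stress become concerns, but we can finish before then.

Could induction saturate degradation? We might make roughly ten thousand to a hundred thousand copies per cell, against something like ten thousand proteasomes, each able to handle around a substrate a minute. Bulk capacity looks adequate. A particular ligase could still be limiting, so if wild-type decay is slow or linear, we would try a shorter induction.

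Now we check the capture, since Rpt5 reports input rather than bead recovery. Ten OD units of cells give roughly a milligram of protein, with perhaps a microgram or less of fusion. Twenty microlitres of beads bind around a hundred micrograms, so the signal should stay proportional. The beads only see soluble, folded GST, so one check of the pellet and unbound fraction will show whether disappearance really means degradation.

So we can run it as planned. We induce at mid-log phase and take equal volumes at 0, 15, 30, 60, 90 and 120 minutes, chilling and freezing at once. We lyse cold with protease inhibitors, capture from equal amounts of lysate and identify the full-length band by its absence from uninduced cultures. Using unsaturated exposures, we normalise to Rpt5 and then to each culture's own time zero, and fit half-lives. Reproducibly slower decay in the double mutant, say twofold or more, means Rad23 and Dsk2 promote that fusion's degradation, with single mutants needed to separate their roles. Equal decay means they are dispensable, while stability in wild type leaves the question unanswered.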